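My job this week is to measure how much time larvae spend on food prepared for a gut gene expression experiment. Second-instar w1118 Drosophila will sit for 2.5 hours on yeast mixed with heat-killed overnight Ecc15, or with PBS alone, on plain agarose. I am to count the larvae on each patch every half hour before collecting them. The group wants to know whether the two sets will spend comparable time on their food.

The pairing of Ecc15 and agarose deserves a moment's thought. With live, stationary-phase cells in the yeast, these larvae leave quickly on LB or apple agar and stay on agarose. If I were asking whether they avoid the living bacterium, these dishes would give me a misleading negative, and I would need nutrient plates and a side-by-side comparison.

But the cells in this food are heat-killed. Escape takes living bacteria as well as a nutrient plate, and larvae do not flee heat-killed Ecc15 even on LB. Changing the surface would uncover nothing, so a second set of plates would only cost me larvae and time.

That leaves an ordinary retention count. I will match the patch sizes and larval ages, run the PBS controls alongside, and record the numbers at each half hour. I expect both groups to stay, and if they do, I will report comparable time on clean yeast and yeast with killed cells. I am going ahead on agarose as planned.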